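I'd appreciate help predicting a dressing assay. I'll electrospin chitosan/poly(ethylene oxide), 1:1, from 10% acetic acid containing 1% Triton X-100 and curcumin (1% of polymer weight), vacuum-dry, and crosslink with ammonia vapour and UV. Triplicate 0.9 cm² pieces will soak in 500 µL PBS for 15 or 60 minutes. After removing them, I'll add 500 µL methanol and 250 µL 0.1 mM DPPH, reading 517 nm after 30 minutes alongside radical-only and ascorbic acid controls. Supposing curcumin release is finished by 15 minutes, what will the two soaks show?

Let's count what goes into the tube. We add 25 nmol of DPPH, giving 20 µM and an absorbance of roughly 0.2 over a 1 cm path. If a piece weighs roughly 1 mg, it holds about 20 nmol of curcumin, so even partial release should give measurable bleaching. Because we remove the mat first, only what has entered the PBS can react.

Could the carrier supply that signal? Poly(ethylene oxide) and Triton will leach, but both are poor hydrogen donors, and Triton's aromatic oxygen is an ether rather than a free phenol. Chitosan scavenges weakly and is largely insoluble in PBS after ammonia treatment. Residual acetate or ammonia is buffered, and UV treatment is unlikely to create much soluble reductant. To separate the soaks, these materials would have to release several more nanomoles of reducing equivalents between 15 and 60 minutes. A small background is much more likely, and a curcumin-free mat would measure it.

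Could the longer soak lose activity instead? Curcumin degrades in neutral buffer, but the Triton leaching with it should help protect it. Roughly 0.2 mg in 500 µL would be enough to form micelles. Several degradation products also retain phenolic groups, so we would expect little loss of scavenging over the extra 45 minutes.

We should also consider the ceiling, since a heavy piece could exhaust the DPPH. That would not alter our prediction, but near-complete bleaching would need diluted extracts before we could treat matching readings as evidence of matching release.

With release finished by 15 minutes, both extracts contain about the same amount of curcumin and get the same 30 minutes with the radical. We should see both lower the absorbance at 517 nm relative to the radical-only control by about the same amount, mainly through curcumin, with no meaningful gain from soaking for 60 minutes.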